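You might see equal gastrin readings in two groups of mice and decide that the hormone is unchanged. But a kit made for human gastrin can miss a real rise in mice. It may bind the mouse form badly, although weak sensitivity or interference from serum would also explain it.

Now take sugar chains. Chemists infer that a chain ends in galactose when an enzyme trims it. Zebrafish egg chains can carry a galactose-on-galactose cap that resists the customary enzyme, so they are wrongly marked as lacking it. In each case, a negative is being trusted beyond the material on which the method was proved.

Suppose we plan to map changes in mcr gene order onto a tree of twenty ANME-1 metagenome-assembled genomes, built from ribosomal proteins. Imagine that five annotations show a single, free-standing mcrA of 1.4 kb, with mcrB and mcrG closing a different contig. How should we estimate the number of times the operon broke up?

Ask first who scored those gene orders. It was software, dependable on intact genes, and we are believing its negatives where only part of a gene could fit. Like the capped chain, that part can be present and yield no signal. We could end up reconstructing the history of breakups that never happened.

What you need to know about ANME-1 is that the free-standing gene may be a truncated duplicate, while the operon copy lingers, unannotated, at the contig's end. So for each of the five, search the raw sequence after mcrG against full-length McrA in six frames, and look for XerC/XerD-type integrases on either side of the short gene. Where both turn up, score a probable operon plus an extra copy. Where there is too little sequence to search, score missing data.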